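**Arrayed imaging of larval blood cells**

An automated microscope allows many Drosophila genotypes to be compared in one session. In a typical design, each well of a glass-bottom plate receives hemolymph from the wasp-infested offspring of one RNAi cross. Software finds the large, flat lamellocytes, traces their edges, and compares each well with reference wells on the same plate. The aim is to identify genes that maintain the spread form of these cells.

The sensitivity of such a screen depends first on the driver. Marker drivers such as atilla-Gal4 and msnF9-Gal4 switch on during differentiation, leaving little time for existing protein to decay. HmlΔ-Gal4 is silent in lamellocytes, and Hemese-Gal4 misses about a fifth of circulating hemocytes while also acting in plasmatocytes. The recommended choice is Tep4-Gal4 (Bloomington 76750), a progenitor driver whose activity in lamellocytes exceeds that of atilla-Gal4.

1. Combine Tep4-Gal4 with UAS-Lifect-GFP if possible, and cross it to two or more hairpin lines for each gene. Rear at 25°C and infest the larvae.
2. Reserve wells on every plate for luciferase RNAi and for frl, Rac2 or Cdc42 RNAi. The latter three produce stellate lamellocytes. WAVE and Arp2/3 are unsuitable references because their depletion distorts only the plasmatocytes.
3. Coat the glass with 0.5 mg/ml concanavalin A and let third-instar hemocytes spread for an hour. Reject prepupae, whose larger, elongated lamellocytes skew the measurements.
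4. Fix the cells, label them with phalloidin and anti-Atilla, and segment those that are Atilla-positive.
5. Export area and circularity, defined as 4π × area / perimeter². Score dorsal ruffles independently, as edge tracing misses the extra ruffling caused by capping protein loss.
6. Where antibodies permit, verify that the target is depleted in lamellocytes and retained by plasmatocytes in the same well. Atilla and GFP levels should be unaffected.

Wells with few lamellocytes may reflect a requirement in progenitors and call for a later driver. Any claim about immunity requires a separate encapsulation assay.

Protein loss has been demonstrated for Frl and WAVE, but the ranking of drivers reflects reporter expression and omits Hemese-Gal4. To check it locally, cross each driver to the same nuclear fluorescent reporter and compare background-normalized intensity in lamellocytes.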